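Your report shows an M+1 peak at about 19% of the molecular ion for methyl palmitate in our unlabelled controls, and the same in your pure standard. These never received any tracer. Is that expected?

Yes, that's just what unlabelled methyl palmitate should give. About 1.1% of natural carbon is 13C, and the molecule has 17 carbons, including the one added during methylation. That puts M+1 (m/z 271) at roughly 18.5% of the molecular ion (m/z 270), and natural deuterium and oxygen-17 bring it to about 19%. The match with the pure standard gives you good reassurance that your controls haven't picked up tracer.

When you work with the labelled samples, a few things follow from this:

- Correct for natural abundance with a program such as IsoCor or IsoCorrectoR, including the added methyl group. Simply subtracting 19% won't work, because the natural contribution shifts as molecules become labelled.
- Put the controls through the same correction. They should come out close to zero enrichment, and their scatter shows how small an increase you can trust.
- Expect a natural M+2 of about 2%, and a slightly larger M+1 for longer chains, around 21% for methyl stearate.

The controls are fine to use as your baseline, and nothing needs rerunning.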